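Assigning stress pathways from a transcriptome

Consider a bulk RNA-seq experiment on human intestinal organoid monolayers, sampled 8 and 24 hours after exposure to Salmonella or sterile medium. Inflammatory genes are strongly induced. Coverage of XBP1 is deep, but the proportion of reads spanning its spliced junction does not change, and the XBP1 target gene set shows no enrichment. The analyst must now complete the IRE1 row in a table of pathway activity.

The correct entry at this stage is "undetermined." Junction reads count transcripts that have been both cleaved by IRE1 and ligated by RTCB, and infection can lower the supply of RTCB. Targets such as ERdj4 and SEC24D lie downstream of the same event, so even a large gene set adds no independent evidence. Meanwhile, phosphorylated IRE1 can activate JNK through TRAF2 without using its RNase. Deeper sequencing will not expose that phosphorylation.

Completing the row requires a companion protein experiment.

First, sample infected and mock monolayers at roughly 1, 4, 8 and 24 hours, taking RNA and lysates protected by phosphatase inhibitors. Phosphorylation can appear within an hour and then wane. BiP expression is no substitute, as it responds late and to other sensors.

Second, make the decisive measurement by blotting for phospho-IRE1 (Ser724) and total IRE1. Fold activation equals phospho/total in infected cultures divided by phospho/total in time-matched mock. Authenticate the band by knockdown and judge increases against the spread among replicates.

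Third, quantify RTCB protein, phospho/total JNK and splicing at every harvest.

Fourth, attribute any JNK response, which could have other sources. Loss with independent IRE1 siRNAs and KIRA6 (0.5 µM), together with persistence under the RNase inhibitor 4µ8C (25 µM), supports kinase signalling. The siRNAs are essential because KIRA6 has off-target effects and inhibits the RNase too.

Finally, give each time point two entries. Record IRE1 as active when phosphorylation rises reproducibly, and its RNase as active when IRE1-dependent splicing rises. Phosphorylation alone does not demonstrate cleavage. Reserve "no detectable activation" for samples in which neither changes and the controls work.

Reports differ between laboratories, and organoids need not behave like HeLa cells, where the role of RTCB is itself only plausible. Readers should examine any disagreement in their own material by treating infected monolayers with tunicamycin and, if possible, analysing infected cells apart from bystanders.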